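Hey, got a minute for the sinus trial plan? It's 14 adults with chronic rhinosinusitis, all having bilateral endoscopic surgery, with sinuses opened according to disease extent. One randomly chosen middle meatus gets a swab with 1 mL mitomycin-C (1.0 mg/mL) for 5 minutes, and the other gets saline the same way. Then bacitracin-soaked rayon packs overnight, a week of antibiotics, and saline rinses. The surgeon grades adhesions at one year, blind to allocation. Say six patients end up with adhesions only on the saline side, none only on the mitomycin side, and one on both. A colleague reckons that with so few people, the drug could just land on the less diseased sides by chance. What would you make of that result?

That looks like mitomycin reducing adhesions, with 1 of 14 treated sides affected against 7 of 14 saline sides. Could it just have landed on the healthier sides? If the drug did nothing, those six patients would have scarred on the same side regardless, whether from worse disease or more surgery, and randomisation would have had to put saline there all six times. That's a 1 in 64 chance, or about p = 0.03 two-sided by exact McNemar's test, which already accounts for the luck your colleague means. The size of the benefit would be imprecise with 14 patients, but with random allocation and blind grading, I'd read it as a real reduction.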